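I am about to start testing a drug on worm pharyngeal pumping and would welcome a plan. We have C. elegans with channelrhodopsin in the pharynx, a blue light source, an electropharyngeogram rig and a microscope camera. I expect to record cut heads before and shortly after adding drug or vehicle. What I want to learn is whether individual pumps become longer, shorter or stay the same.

Plan to score the end of each pump twice. The standard interval runs from E, the start of contraction, to R, when the corpus repolarizes. The terminal bulb repolarizes afterward, producing a small spike called r.

With nemadipine-A, video shows longer contractions in paced wild-type worms, yet E-to-R can appear unaffected in cut heads given a short, weaker treatment. The early endpoint may be responsible, or the cause may be dose, exposure, sample size or automated scoring. Limited evidence indicates that E-to-r detects the lengthening. The mismatch is not established for other drugs, and different labs report different outcomes, so make the comparison on your own traces.

1. Drive the pharynx at 1 Hz using blue pulses of 10 or 35 ms. Avoid fast pacing, which shrinks nemadipine-A's effect in wild type.

2. Save the raw traces, and exclude the opening five pumps of each run.

3. Blind yourself to treatment and hand-mark E, R and r. Use the same pumps for both durations, so that a difference between them cannot come from which pumps you selected.

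4. Expect r to be indistinct fairly often. Log it as missing, never fill it in with R, and report the readable share for each group.

5. Work out each head's before-to-after change in E-to-R and in R-to-r. Compare drug with vehicle using two-sided tests.

6. If r is too scarce or the estimate too noisy, either restrict your claim to E-to-R or use the camera. Mount intact worms on 10% agarose with polystyrene beads, record the grinder at 20 frames per second, and average many contractions on a kymograph. Allow for the drug entering intact worms less readily.

7. With readable traces, let the two intervals decide. If R-to-r changes, present E-to-r beside E-to-R. If only E-to-R changes, use it as your result. If neither changes, raise the dose or lengthen the exposure before calling the drug inactive.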